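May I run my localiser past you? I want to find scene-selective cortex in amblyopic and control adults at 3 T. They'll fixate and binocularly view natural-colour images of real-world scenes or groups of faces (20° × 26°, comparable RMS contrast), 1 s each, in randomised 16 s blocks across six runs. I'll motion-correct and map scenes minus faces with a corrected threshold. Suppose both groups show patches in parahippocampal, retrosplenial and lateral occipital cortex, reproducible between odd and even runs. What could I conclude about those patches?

The signal starts in the images. Matching RMS contrast equates overall luminance variation but leaves its distribution across spatial frequencies free, so scenes may carry more fine detail and straight edges than faces. Scene areas do respond somewhat to those features, which could add to the contrast. To explain it entirely, however, fine detail would have to produce three separate patches in exactly the expected scene-selective locations. A mainly low-level effect should be most conspicuous in early retinotopic cortex, and the scene preference of these higher areas is well established across very different images. Using groups of faces over the same field also reduces the mismatch in clutter and extent. Spatial frequency may therefore alter amplitudes and borders, but is unlikely to change the identification.

The images then pass through the eyes. Amblyopia loses fine detail from one eye, but binocular viewing preserves input from the fellow eye, and small fixation errors matter little against a 20° by 26° picture. The 16 s blocks allow the blood-oxygen response to develop, while randomisation and motion correction make drift or movement poor explanations for reproducible, anatomically specific patches.

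At subtraction, everything shared by the two categories is removed, and thresholding leaves weaker responses behind. What survives is a preference for scenes over faces, which does not imply a response to scenes alone. Agreement between odd and even runs shows that this preference is stable.

The patches can reasonably be identified as the parahippocampal place area, the retrosplenial or medial place area, and the occipital place area, assuming the lateral patch lies near the transverse occipital sulcus. The localiser works as designed and shows that all three are present and scene-selective in both groups. Whether their strength or size is equal between groups requires a direct comparison, with amplitudes measured in runs independent of those defining the regions.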